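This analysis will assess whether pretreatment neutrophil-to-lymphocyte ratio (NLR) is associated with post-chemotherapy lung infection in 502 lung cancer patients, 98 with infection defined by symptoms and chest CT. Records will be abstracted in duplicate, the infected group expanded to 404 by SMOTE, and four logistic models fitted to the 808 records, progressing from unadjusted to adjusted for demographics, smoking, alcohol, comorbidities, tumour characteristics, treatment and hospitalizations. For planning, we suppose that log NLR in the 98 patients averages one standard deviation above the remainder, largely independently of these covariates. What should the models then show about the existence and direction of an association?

Let's follow the signal from the blood counts. We start with 98 infected patients whose log NLR averages one standard deviation above that of 404 others. The standard error of that difference is the square root of 1/98 plus 1/404, or about 0.11 standard deviations. So we have a separation of roughly nine standard errors before synthesising anything.

Next, SMOTE creates 306 records by interpolating between neighbouring infected patients. Could the signal get lost there? The new values lie between real ones, so the infected mean stays approximately where it was. What gets left behind is some of the spread, which can steepen the fitted slope modestly. Erasing the association would require moving the mean by most of a standard deviation, which interpolation won't plausibly do. Balancing the groups itself mainly shifts the intercept, by about 1.4 log odds.

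We then pass 808 records to models that treat them as independent patients. Confidence intervals will be too narrow and p-values too small. That could manufacture significance from a borderline difference, but ours is already overwhelming in the real patients.

Finally, could adjustment divert the signal into treatment, smoking or comorbidity? Those variables would have to account for much of the NLR difference, and we have supposed that they are largely independent of it. The coefficient should therefore hold, and may rise slightly as other predictors enter.

All four models should show a clear positive association, with higher pretreatment NLR accompanying greater odds of infection. Assuming roughly normal distributions with similar spread, we expect an odds ratio near 2.7 per standard deviation of log NLR, perhaps somewhat higher after SMOTE. Its existence and direction are trustworthy, while the reported effect size, intervals and absolute risks should come from the original 502 patients.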